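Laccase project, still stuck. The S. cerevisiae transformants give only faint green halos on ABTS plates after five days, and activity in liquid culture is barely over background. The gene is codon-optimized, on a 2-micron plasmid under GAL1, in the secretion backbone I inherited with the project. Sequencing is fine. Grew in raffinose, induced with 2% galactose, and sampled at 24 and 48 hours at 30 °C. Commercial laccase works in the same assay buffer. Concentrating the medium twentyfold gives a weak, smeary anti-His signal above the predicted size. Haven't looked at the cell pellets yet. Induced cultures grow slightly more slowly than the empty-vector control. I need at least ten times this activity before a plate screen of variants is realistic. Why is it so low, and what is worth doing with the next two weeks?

My best bet is poor copper loading, compounded by weak folding and secretion at 30 °C. Laccase needs four coppers, and standard media supply very little. The high smear suggests that some hyperglycosylated protein is getting out.

In week one, test these, and order the leader constructs now:

- For copper loading, induce with 0, 0.1, 0.25 and 0.5 mM copper sulfate in well-aerated medium buffered to pH 6. More activity without more blot signal confirms it. Supplement the plates too.
- For folding, run that series at 20 and 30 °C, sampling daily through 96 hours.
- For secretion, blot pellets and medium after Endo H treatment, which collapses the smear. Mostly cellular protein points to folding or the leader. Check that the inherited leader hasn't been fused to the laccase's own signal peptide.

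In week two, use the best conditions to compare the native signal peptide, an evolved alpha-factor leader from the Alcalde or Camarero laccase work, and an untagged version. A C-terminal tag can badly impair some laccases, especially ascomycete ones. Assay desalted medium as well, since chloride and other medium components can inhibit.

If protein stays in the cells, also try the Ost1 signal peptide, which can improve ER entry, with and without the alpha-factor pro region. Results vary between labs and proteins, so check activity and product size against the complete alpha-factor leader.

Tenfold is plausible from these changes combined. If you fall short, try the protease-deficient strain BJ5465 or a laccase already evolved for yeast secretion. Alternatively, make your first library a screen for expression, since faint parental halos make improved clones easy to spot.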